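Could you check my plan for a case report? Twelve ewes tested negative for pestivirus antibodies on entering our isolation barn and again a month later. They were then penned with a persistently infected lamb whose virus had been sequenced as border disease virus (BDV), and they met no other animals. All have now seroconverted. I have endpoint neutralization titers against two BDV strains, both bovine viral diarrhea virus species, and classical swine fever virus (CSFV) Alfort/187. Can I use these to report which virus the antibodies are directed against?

The usual approach is to name the virus with a fourfold lead in titer, and its flaw is that a poorly represented virus can lose to the wrong one. Sheep infected with a CSFV-related ovine pestivirus may neutralize BDV better than Alfort/187, a genotype 1 strain, while reacting strongly with genotype 2 CSFV. Infections of unknown origin therefore need genotype 2 strains in the first round.

Your ewes, however, seroconverted in isolation beside a lamb shedding sequenced BDV. There is no unidentified source, and your panel already represents the known one, so go ahead with the data you have.

For each ewe, take the higher of the two BDV titers and divide it by the highest titer against any other species. A ratio of at least four supports BDV. Report a smaller ratio as serologically indeterminate, and check that the ewes agree with one another. Present the ratios alongside the negative entry tests and the lamb's sequence identification. You do not need additional CSFV strains for this report.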